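A population geneticist would naturally trust a date from a model that passes its fit test. Yet a model allowing one range expansion, given DNA differences with two peaks, follows the larger peak and can still pass. Sites with a shared history then receive very different dates.

Similarly, pollutant uptake by plastic often starts with a burst. A single exponential forced through zero accommodates the burst by inflating its rate constant, and still looks respectable. In both cases, an untested premise distorts the estimate while sparing the fit.

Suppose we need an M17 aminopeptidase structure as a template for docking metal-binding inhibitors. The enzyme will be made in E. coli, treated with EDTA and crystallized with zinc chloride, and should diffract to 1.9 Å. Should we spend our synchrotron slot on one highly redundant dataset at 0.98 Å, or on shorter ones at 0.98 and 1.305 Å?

The first option leaves the element as a premise, like the single expansion or the zero intercept. Occupancy and B-factor are free to compensate, as the date and rate were. Manganese modelled as zinc merely refines to about 0.8 occupancy or a higher B-factor, while restraints mask its 0.1 Å longer bonds. The docking would inherit the wrong metal and geometry. Unlike a second peak or an early burst, however, the difference is hard to see in the original data, so another measurement is needed.

Take the second option. An M17 enzyme can retain manganese from E. coli at both sites after this preparation, and still give a strong anomalous peak near 1 Å. Use one crystal for both wavelengths, which bracket zinc's edge at 1.283 Å, and keep Friedel mates separate. Compare anomalous maps at the same resolution cutoff, expecting a long-to-short peak ratio near 0.2 for zinc or 1.6 for manganese. Since iron and cobalt peaks also rise, add a fluorescence spectrum to name the element before refining the final template.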